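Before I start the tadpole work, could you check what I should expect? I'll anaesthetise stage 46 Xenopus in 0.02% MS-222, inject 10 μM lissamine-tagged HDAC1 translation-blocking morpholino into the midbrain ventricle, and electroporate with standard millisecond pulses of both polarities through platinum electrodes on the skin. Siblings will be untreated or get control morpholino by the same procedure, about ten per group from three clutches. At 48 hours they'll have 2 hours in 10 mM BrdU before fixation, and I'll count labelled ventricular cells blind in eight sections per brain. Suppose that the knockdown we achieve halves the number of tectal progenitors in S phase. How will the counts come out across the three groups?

Let's start with what BrdU marks. In two hours we label cells already in S phase plus the few that enter it, with little time for labelled cells to divide or leave the ventricular layer. Our count should therefore track the S-phase population closely.

We might worry that electroporation reaches only some progenitors, diluting the effect. But we have supposed that the knockdown actually achieved halves the tectal S-phase population, so patchy delivery is already included. We just need to count matched tectal levels in every brain.

Could the injection and pulses themselves change proliferation? Injury could suppress it or provoke some repair, but to hide our effect it would have to act very differently in the two morpholino groups, which receive the same procedure. Standard pulses followed by two days of recovery should leave only a small disturbance, and comparing control morpholino with untreated siblings will reveal it.

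So we expect untreated and control morpholino animals to have similar counts, and HDAC1 morpholino animals to have about half as many. If the controls average 100 labelled cells across eight sections, we should see roughly 50 after knockdown, with the control morpholino group as our main comparison.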